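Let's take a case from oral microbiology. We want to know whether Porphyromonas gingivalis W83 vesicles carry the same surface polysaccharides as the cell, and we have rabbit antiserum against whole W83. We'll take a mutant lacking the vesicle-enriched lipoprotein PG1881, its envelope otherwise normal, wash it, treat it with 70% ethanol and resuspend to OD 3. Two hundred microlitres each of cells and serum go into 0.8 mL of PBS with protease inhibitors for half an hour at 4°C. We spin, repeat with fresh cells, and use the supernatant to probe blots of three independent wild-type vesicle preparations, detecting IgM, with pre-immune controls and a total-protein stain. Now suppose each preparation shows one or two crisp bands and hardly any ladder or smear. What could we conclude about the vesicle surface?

I'm tempted to read the missing ladder as missing polysaccharide, but what could this serum still detect? Cross-adsorption was developed for distinguishing bacterial strains, and it works by removing antibodies to whatever they share. It relies on the antigen of interest being absent from the adsorbing cells. Here, vesicles bud from the outer membrane, and the mutant has a normal envelope, so it should carry the very O-LPS, anionic polysaccharide and capsule I want to compare.

Might enough antibody escape? Ethanol at 70% should leave much of that polysaccharide on the cells, and multivalent IgM binds repeating epitopes avidly, even in the cold. Two rounds might not exhaust a strong serum, but they should weaken the ladder, and any remnant would be faint, as described. Vesicles with identical polysaccharides and vesicles with none could therefore give the same blot. Neither pre-immune serum nor a protein stain separates those cases.

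The crisp bands probably represent PG1881, or proteins poorly accessible on the adsorbing cells. I also can't place them on the vesicle surface, since blotting exposes internal material.

I'd conclude only that the vesicles contain a few antigens recognised by the remaining IgM. Their polysaccharides are probably largely shared with the cell, but this experiment can't tell. I'd probe vesicles and cells side by side with unadsorbed and adsorbed serum, with and without proteinase K, adding mutant vesicles to identify the bands. I expect the ladder to appear with unadsorbed serum. Polysaccharide-specific labelling of intact vesicles would then establish surface exposure.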